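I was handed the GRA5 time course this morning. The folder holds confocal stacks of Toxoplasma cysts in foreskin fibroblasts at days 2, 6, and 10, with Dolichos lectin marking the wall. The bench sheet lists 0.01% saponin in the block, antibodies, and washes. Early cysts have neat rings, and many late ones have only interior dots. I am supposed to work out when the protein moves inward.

I should repeat this with one 10-minute pulse of 0.01% saponin, then keep every buffer detergent-free. Cysts change their detergent sensitivity as they age, so those saponin buffers could have stripped GRA5 from the old ones and mimicked movement. If the late rings survive the pulse, I will suspect extraction.

The pulse won't let the lectin show my day-2 walls, though. I need partner coverslips at every age, one kept in saponin and one in 0.2% Triton X-100. I'll pick cysts by transmitted light and a bradyzoite marker so that I don't overlook young ones.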